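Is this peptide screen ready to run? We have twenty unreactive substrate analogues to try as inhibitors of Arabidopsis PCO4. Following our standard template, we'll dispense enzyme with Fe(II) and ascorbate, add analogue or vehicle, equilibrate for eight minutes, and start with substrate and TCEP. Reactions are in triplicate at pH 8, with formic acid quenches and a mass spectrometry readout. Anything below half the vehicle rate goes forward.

Best answer: Look at what happens during "equilibrate". The enzyme is alone with a molecule that fits like its substrate but never reacts. That step is meant to give slow binders time, yet it also gives the protein time to adapt, and the adapted state may survive the binder's departure.

For PCO4, the consequence can be a rate several-fold above the matched control. A more active conformation is probably responsible, though that isn't proven. Your vehicle wells share the eight minutes but lack the exposure, so they offer no correction. An analogue that would pass your cutoff could appear to stimulate the enzyme and be thrown out.

Change the order before running. For the primary screen, put each analogue in a double-strength substrate mix, and combine this with an equal volume of double-strength enzyme mix. Reasonable final concentrations are 0.1 µM enzyme, 20 µM substrate and 200 µM analogue. Test preincubation in parallel wells, with vehicle and an unrelated peptide in both arrangements. Quench at 0, 0.5, 1, 1.5, 2 and 5 minutes, choosing the linear range for each condition because faster wells exhaust substrate sooner.

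Some enhancement can remain even with simultaneous addition, so an unchanged rate doesn't exclude binding. Apply your cutoff to the simultaneous wells, and confirm hits by dose-response in that same order.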